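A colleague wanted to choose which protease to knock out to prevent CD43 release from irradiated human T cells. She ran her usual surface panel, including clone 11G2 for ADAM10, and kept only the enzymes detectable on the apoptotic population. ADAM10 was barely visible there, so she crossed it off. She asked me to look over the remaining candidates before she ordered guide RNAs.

ADAM10 belongs back among the candidates. Apoptosis can all but abolish 11G2 binding while ADAM10-dependent cleavage increases. The likely explanation, although unproven, is that phosphatidylserine on the outer leaflet holds the recognized domain too close to the membrane. A negative stain therefore cannot eliminate this enzyme.

She should measure CD43 release with and without GI254023X and include ADAM10 guides in her order. To establish how much enzyme remains, she should separately sort intact annexin V-positive and annexin V-negative cells, surface-biotinylate equal numbers and blot the captured protein for mature ADAM10.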